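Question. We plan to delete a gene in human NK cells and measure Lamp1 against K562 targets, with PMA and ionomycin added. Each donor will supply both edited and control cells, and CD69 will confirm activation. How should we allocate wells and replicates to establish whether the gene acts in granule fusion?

Model answer. Donor variation is manageable, because every comparison is paired.

The weakness is that one endpoint depends on several processes, so failure in any of them gets charged to the one under study. Fungal mutants can likewise fuse normally yet give few colonies in mating assays, probably because the fused cells fail to grow.

Here, cells with sound granules but poor attachment could look fusion-defective in every donor. In mouse T cells, these drugs bypass receptor signalling but can leave robust secretion reliant on integrins, despite normal CD69. Reports conflict, and for NK cells this is a suspicion to test.

Before fixing donor numbers, pilot no stimulus, drugs, targets and both, with 10 µg/mL LFA-1-blocking antibody or isotype control. If controls respond clearly to drugs alone, size the study on the paired differences in that condition. Reserve cells from each donor for conjugation, adhesion and integrin pulling, and test those before claiming a fusion defect.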